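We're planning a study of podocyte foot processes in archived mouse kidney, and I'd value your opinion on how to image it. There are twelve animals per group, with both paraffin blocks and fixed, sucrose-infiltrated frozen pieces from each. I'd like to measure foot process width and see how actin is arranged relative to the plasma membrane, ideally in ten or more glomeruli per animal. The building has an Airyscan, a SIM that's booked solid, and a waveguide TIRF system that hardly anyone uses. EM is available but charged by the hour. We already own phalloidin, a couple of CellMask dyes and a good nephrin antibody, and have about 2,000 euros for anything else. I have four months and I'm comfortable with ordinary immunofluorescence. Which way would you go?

I'd use roughly fourfold expansion microscopy on the Airyscan. Its effective resolution of 40 to 50 nm comfortably resolves foot processes, and the budget should cover it.

Follow a published kidney protocol on the frozen pieces, staining after denaturation for nephrin and actin. Buy an actin antibody, since ordinary phalloidin won't survive, and a fluorescent NHS ester to show process outlines as a proxy for the membrane. Use a water objective, measure each gel's expansion, and score widths blind in face-on views, averaging per animal.

Pilot two animals in month one. If expansion disappoints, measure width on nephrin-stained paraffin sections in a few SIM slots. The waveguide needs ultrathin cryosections and fluctuation imaging. If you try it, pair phalloidin with nephrin and put CellMask on a separate chip, since phalloidin and CellMask together can leave false actin spots on the waveguide. Save EM for validating two animals per group.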